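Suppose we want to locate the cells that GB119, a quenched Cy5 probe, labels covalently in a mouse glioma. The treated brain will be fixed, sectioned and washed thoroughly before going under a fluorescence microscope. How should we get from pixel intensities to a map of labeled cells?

Begin with the sources of light in a pixel:

Intensity = bound probe + free probe + background.

In unwashed tissue, both probe terms contribute. They may need separate spectra, since activated GB119 on tumor is spectrally shifted from intact probe, albeit in just one unquantified example.

These sections are washed, however, which removes the free probe and leaves the covalent label. The middle term drops out, giving:

Bound probe = intensity − background.

One probe term needs only one channel. Image in Cy5, subtract background measured on untreated sections at matching settings, and map the labeled cells.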